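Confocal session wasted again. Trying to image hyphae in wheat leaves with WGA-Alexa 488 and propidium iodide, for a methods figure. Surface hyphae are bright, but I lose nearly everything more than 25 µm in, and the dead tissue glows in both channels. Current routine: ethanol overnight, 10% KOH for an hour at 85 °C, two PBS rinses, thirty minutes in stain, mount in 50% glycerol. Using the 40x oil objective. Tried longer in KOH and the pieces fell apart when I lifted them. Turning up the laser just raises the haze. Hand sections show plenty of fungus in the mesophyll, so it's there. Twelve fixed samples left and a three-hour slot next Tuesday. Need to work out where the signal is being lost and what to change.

My best bet is poor stain penetration, since thirty minutes is short for wheat, with refractive index mismatch adding to the loss.

Before Tuesday, cut across a stained piece and view the fresh face under fluorescence. Dark internal hyphae mean a staining problem, while bright ones implicate the optics or clearing.

- For penetration, cut 3–5 mm pieces and keep your KOH time. Wash in PBS until the pH is about 7.4, as leftover alkali impairs binding. Vacuum infiltrate 10–20 µg/mL WGA in PBS with 0.02% Tween 20 for three five-minute cycles, then leave overnight at 4 °C in the dark.
- For depth, use a glycerol or water immersion objective, or try the 20x dry. If limited to oil, step up to 80–90% buffered glycerol.
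- For haze, which is probably autofluorescence plus propidium iodide, cut the latter to about 2 µg/mL for ten minutes. Scan sequentially, collect WGA at 500–540 nm and image lesion margins.

Change solutions in one dish and float the pieces onto the slide to avoid tearing them.

Try two samples first, keeping an offcut unstained to gauge autofluorescence, then prepare six the better way and reserve four. If depth is still poor, stain your hand sections directly, which will show mesophyll hyphae well enough for the figure.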